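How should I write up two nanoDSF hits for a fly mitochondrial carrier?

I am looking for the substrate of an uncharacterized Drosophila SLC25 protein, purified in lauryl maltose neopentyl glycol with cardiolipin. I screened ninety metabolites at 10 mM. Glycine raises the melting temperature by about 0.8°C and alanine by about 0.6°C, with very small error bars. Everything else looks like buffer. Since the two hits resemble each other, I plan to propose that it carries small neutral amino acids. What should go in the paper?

Best answer: It is common to count any repeatable increase over buffer as recognition, but some compounds stabilize carriers whatever those carriers transport. Glycine and alanine can do this at only 10 mM, typically by around half a degree to one degree. Both of your hits are in that range.

Small error bars tell you that the effect is real, without revealing its cause. Two similar compounds can share the same nonspecific behavior, and they will lead the ranking if the true substrate was never on the plate. You need to change the protein to tell these explanations apart.

1. Express your screen as ΔTm = Tm(with compound) − Tm(without compound), with uncertainty from independent purifications.
2. Purify several mitochondrial carriers with unrelated substrates. The phosphate, ADP/ATP, dicarboxylate and oxoglutarate carriers are suitable.
3. Run both hits on all the proteins at 10 and 50 mM, using the same buffer, detergent and lipid where possible. A bigger shift at 50 mM settles nothing alone, because nonspecific stabilization can grow with dose too.
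4. Subtract each protein's own baseline and compare the proteins at each concentration, without applying a fixed cutoff. Favor a compound that moves yours while the others stay within error. One that also moves the others is probably nonspecific.
5. Take surviving candidates into liposome transport assays, since selective stabilization supports only binding. If reconstitution fails, look for genetic or metabolomic support.

The nonspecific effect is documented for only a few carriers and its mechanism is unknown, so let your panel show its size in your detergent. Some carriers do transport these amino acids, and a response well above the panel's would merit follow-up.

If you must write now, say that the shifts are compatible with nonspecific stabilization and that no convincing candidate emerged. Drop the proposed substrate preference and expand the library.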